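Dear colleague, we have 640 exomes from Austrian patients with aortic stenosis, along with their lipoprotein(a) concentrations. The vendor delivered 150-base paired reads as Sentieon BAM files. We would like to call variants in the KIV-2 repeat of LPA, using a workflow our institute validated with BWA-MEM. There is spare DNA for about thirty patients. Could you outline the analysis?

Begin by redoing the genome alignment. Sentieon reimplements BWA-MEM, but your vendor's pipeline may split reads differently between KIV-2 and neighboring kringles, and later realignment cannot undo that. The loss could be around twenty points of F1. Evidence is thin, and software, settings, or reference could be responsible.

1. Group each whole BAM by read name, export paired FASTQ, and remap genome-wide with your institute's exact version, options, and reference. Skip this only if a subset gives matching calls both ways.
2. Count LPA reads with a short motif spanning the T allele at KIV-3 exon 1 position 86. Counts above the mean plus two standard deviations of comparably sequenced known noncarriers predict KIV-2B carriage, though imperfectly.
3. Extract strictly KIV-2, retaining multimappers. For predicted noncarriers, omit the first-exon region of the third copy in transcription direction.
4. Realign to one unit and call down to about 1%.
5. Use the spare DNA for KIV-2-specific amplicon sequencing. Calculate F1 = 2TP/(2TP + FP + FN) for each subtype, counting true positives, false positives, and false negatives.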